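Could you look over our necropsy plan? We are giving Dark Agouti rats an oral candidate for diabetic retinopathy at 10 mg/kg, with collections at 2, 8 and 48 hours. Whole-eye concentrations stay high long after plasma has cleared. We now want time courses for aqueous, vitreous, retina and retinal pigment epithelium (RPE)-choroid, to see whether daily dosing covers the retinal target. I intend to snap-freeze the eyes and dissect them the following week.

Fix the eyes before dissecting them, using 2 mL of 10% neutral buffered formalin each for 90 minutes at room temperature. Your drug's persistence suggests melanin binding, and retina from frozen eyes tends to bring pigment along. The reading is inflated by a factor of 1 + f(R − 1), where f is the contaminating mass fraction and R is the RPE-choroid/retina concentration ratio. At R = 200, a 1% carryover triples it.

At necropsy, work in this order.

1. With the eye still in its socket, collect about 10 µL of aqueous and 6 µL of vitreous, and freeze them.
2. Enucleate, trim and fix, timing each eye so that none turns brittle.
3. Blot, cut around the limbus, and remove the anterior tissues and lens.
4. Quarter the cup, clear leftover vitreous and ease off the retina, picking away dark flecks.
5. Peel RPE-choroid from sclera and weigh the tissues.

Confirm separation by histology, because melanin absorbance misses contamination below about 1%. Formalin should cost little drug in pigmented rats, although the evidence is narrow. Verify this beforehand in paired eyes, calculating 100 × fixed/fresh concentration for the undivided posterior wall. That check cannot reveal movement between layers.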